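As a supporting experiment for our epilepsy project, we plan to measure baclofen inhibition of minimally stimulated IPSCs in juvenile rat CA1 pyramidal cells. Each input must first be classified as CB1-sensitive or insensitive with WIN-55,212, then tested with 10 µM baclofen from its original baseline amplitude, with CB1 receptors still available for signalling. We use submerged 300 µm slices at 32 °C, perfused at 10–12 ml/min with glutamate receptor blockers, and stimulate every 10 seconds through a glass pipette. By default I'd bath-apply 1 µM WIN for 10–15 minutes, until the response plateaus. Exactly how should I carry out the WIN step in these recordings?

The WIN step has to identify the input and then leave it as it was found, because baclofen must be tested from the original baseline. WIN is highly lipophilic, accumulates in tissue and tubing, and washes out slowly. After 10–15 minutes at 1 µM, suppression is likely to outlast a useful whole-cell recording. Since CB1 and GABA-B receptors converge on presynaptic calcium channels, residual suppression would partly occlude baclofen specifically in the CB1-sensitive group, distorting the comparison.

The usual remedy, reversal with AM251, would block the receptors that must remain available. Raising the stimulus would recruit other fibres, and giving baclofen first or classifying by depolarisation-induced suppression would depart from the required sequence. The remaining option is to load the slice with less WIN.

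Classification needs only an unmistakable depression, so a plateau is unnecessary. At 10–12 ml/min, a typical 1–2 ml chamber exchanges within tens of seconds, making a short pulse practical. Two minutes provides only 12 sweeps, which is few for a fluctuating minimal response, but the effect should persist into early washout and provide more. The real uncertainty is whether such a pulse is both long enough to reveal sensitive inputs and short enough to reverse. Two minutes is an estimate, and the best duration will depend on synapse depth and the tubing.

Record a five-minute baseline, apply 1 µM WIN for about two minutes from its arrival in the chamber, and switch straight back to WIN-free solution with no antagonist. Classify from mean amplitude, including failures, over the end of the pulse and the first few minutes of washout. Fix the duration in a few pilot cells, checking that sensitive inputs recover and that apparently insensitive ones stay so under longer exposure. In the experiment itself, allow roughly 15–20 minutes of washing and add baclofen only once amplitude is stably back within a preset margin of baseline, excluding inputs that fail to recover. The default long application carries too high a risk of lasting suppression to use here.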